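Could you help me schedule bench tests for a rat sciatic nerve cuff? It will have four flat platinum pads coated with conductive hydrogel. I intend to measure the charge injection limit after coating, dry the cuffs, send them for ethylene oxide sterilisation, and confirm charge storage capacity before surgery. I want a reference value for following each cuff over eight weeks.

Your only test after sterilisation is charge storage capacity, which can look normal when the injection limit has fallen. That happens to PEDOT/PVA-taurine on platinum ring arrays after drying and ethylene oxide. Your pads are a different design, so take it as a reason to check them before trusting a fresh value.

Soak the new cuffs in buffered saline for 24 hours. Deliver charge-balanced biphasic pulses at 100 microseconds per phase, and subtract the access voltage from the voltage at the end of the cathodic phase. Find the current that brings this to −0.6 V against Ag/AgCl, multiply by phase width, and divide by the pad's geometric area.

The essential addition is to repeat this after drying, sterilisation, aeration and another 24-hour soak. Average the four pads and divide the later mean by the earlier one to see how much each cuff retains. Otherwise, a processing loss could pass for deterioration on the nerve.

Recheck polarisation once implanted, since saline cannot set tissue limits, and make the second bench measurement your pre-implant reference.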